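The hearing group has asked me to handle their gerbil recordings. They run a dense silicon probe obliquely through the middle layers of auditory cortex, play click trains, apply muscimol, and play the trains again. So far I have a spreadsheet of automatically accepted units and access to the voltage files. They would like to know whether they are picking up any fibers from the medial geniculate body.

I can't start from that spreadsheet. Axonal troughs may be only about 25 µV, and automatic curation can discard them for their size or extra peaks. I'll reopen every cluster.

What should a fiber do under the drug? Its soma is far away, yet it might keep only one spike in five. If I equate a steep decline with a cortical cell, I'll throw away the answer. The informative thing is continued activity amid near silence. I'll therefore plot drug rate divided by baseline rate against probe position, using only stable waveforms in thoroughly suppressed tissue.

Separately, I'll build offset-corrected raw averages on all channels and magnify them to about 5 µV. A quick spike followed by a broad, spreading peak lasting beyond a millisecond, together with residual firing, earns a provisional thalamic label. Either alone stays unresolved.

These expectations come from mouse vision, and labs don't all agree. I'll ask the group to check by injecting tetrodotoxin into the medial geniculate after muscimol, which should extinguish my candidates. Their oblique track may also simply catch few axons.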